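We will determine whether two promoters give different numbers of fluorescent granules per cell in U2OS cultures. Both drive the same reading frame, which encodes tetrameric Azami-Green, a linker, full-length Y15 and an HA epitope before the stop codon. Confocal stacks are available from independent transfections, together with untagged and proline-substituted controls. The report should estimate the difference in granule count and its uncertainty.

Granule images of this kind arise when Y15 peptides stack into β-sheet assemblies and the attached protein's subunits probably link them into bodies large enough to resolve. Counts can mislead in two circumstances. A tag at the very end of the chain may assemble weakly, and a monomeric cargo may form clusters that still look diffuse. In these constructs HA follows Y15 and the cargo is a tetramer, so ordinary spot counting is appropriate and the plasmids can stay as they are.

We will segment cells with promoter labels hidden and identify transfected cells by fluorescence above background. Spot size and contrast thresholds will be set using the controls, then held fixed for all stacks. Granules will be counted in three dimensions throughout each cell, including its nucleus, and transfected cells without granules will be retained as zeros.

Counts will be averaged within each transfection, which is the unit of replication. We will report the difference between promoters with a 95% confidence interval and plot count against total cell fluorescence to show how it tracks expression.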